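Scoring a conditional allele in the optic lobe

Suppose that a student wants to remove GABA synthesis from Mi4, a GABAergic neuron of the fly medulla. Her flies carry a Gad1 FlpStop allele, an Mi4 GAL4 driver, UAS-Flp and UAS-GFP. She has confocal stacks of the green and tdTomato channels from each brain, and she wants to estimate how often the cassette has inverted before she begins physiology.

Mi4 is GABAergic, so Gad1, the gene carrying the cassette, is active in the cells being scored. That matters because a UAS reporter inside a gene can stay dark despite GAL4 and Flp, apparently where the host locus is silent. A Gad1 insertion in cholinergic Mi1 neurons is such a pairing, and it would need testing with a broad driver before anyone blamed the stock. Here the student can count as usual. For each brain, she divides double-positive cells by GFP-positive cells and reports the fraction as a lower bound on inversion.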